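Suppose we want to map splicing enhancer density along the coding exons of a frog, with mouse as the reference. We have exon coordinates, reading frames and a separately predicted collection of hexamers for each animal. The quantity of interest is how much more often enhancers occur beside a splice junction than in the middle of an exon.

An enhancer inside a coding exon also spells codons. Consequently, if enhancers crowd near junctions, the amino acids they tend to encode should become rarer further in.

Write each amino acid's frequency as f = a + bd, where d is distance in codons. Fit positions 2 to 34 at each end, using half-exons trimmed to whole codons and splitting the sixfold amino acids into twofold and fourfold blocks. Junction preference gives b < 0, with no motifs involved.

Now count each group's codons across all frames of the hexamers. Random sets drawn at genomic codon frequencies supply z = (observed − expected) / standard deviation. High z should accompany low b, so their rank correlation should be negative.

It follows that a positively correlated list may show depletion even where enhancers accumulate. Being predicted from frog DNA offers no protection, and neither does dividing by core density.

Before scanning, therefore, compute this correlation and check for the A-rich, C-poor composition of many verified enhancers. If one list fails both checks while frog and mouse slopes agree, use a common set that passes, counting matches per hexamer window. Passing does not prove function, since other forces also shape these slopes.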